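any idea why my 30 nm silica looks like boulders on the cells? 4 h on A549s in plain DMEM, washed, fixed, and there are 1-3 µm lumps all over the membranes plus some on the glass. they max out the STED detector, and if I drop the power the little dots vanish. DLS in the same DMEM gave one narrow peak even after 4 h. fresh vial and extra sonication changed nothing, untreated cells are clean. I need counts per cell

My bet is that they clump at the cells because there's no serum. Bare silica sticks to membranes and glass and can build up micrometre lumps even when DLS looks perfect, since your DLS sample never met a cell.

Add the particles freshly to DMEM with 10% FBS while mixing. Adsorbed proteins probably keep them apart and reduce sticking. Dose at your current level and tenfold lower, since concentrated silica can aggregate even in serum. To confirm, image a pilot coverslip and look for separate dots without surface lumps. Don't rely on DLS here, as serum proteins mask particles this small.

Add a membrane stain and count only internal dots. Report them as objects, since one STED spot can hide several 30 nm particles.

The corona usually reduces uptake, so if you must stay serum-free, rinse well and try a dilute 30 minute pulse, then chase. If lumps persist, counting won't work, and unsaturated confocal intensity divided by single-particle brightness gives a rough estimate at best.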